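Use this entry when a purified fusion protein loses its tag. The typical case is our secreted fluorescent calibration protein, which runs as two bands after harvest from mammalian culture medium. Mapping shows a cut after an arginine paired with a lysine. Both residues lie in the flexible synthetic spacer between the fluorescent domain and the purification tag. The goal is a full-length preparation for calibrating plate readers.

Such bands arise when trypsin-like enzymes clip exposed basic residues.

1. Locate the pair. Within a native protein destined for a knock-in animal, changing both can destroy function, so one would replace only the arginine before the cut. This pair sits in an artificial spacer that merely connects two parts.
2. Replace both residues with glycine or serine, as usual. This keeps the spacer flexible and stops cutting from shifting to the neighbor.
3. Confirm a single band and normal fluorescence, because an intact, bright standard is all the job requires.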